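What else passes the tests I trust? I've been reading about mouse marrow grown with the factor FLT3L. The usual markers for type 2 dendritic cells also collect precursors, which take up antigen avidly. Their appetite then gets attributed to the dendritic cells.

Then there is an antibody for myosin light chain bearing two phosphates, which also detects a one-phosphate mutant on blots. It probably looks specific ordinarily because that lone phosphate is rare. The mechanisms differ, but both readouts give an unexpected entity the expected one's name.

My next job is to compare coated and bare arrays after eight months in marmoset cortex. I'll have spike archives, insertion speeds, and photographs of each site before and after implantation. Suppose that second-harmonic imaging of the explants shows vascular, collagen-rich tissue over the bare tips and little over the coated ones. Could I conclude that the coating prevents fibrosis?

I would be defining a tissue by a single shared ingredient, and so assigning it whatever belongs to its fellow carriers. Collagen is my marker panel or antibody. Normal pia could be my precursor or mutant, since it can leave the brain draped over the tips of human arrays. I don't know that it does so in marmosets, but the apparent benefit might merely reflect which devices pulled off more membrane.

I therefore need each patch's origin first. I'll image before cleaning, trace vessels facing the tips, and lay the mirrored traces over the pre-implant photograph with the grid marked. Original pia should fit there better than at shifted or rotated positions. For matched electrodes, large spikes into the last sessions would support displacement at removal, while poor signals couldn't exclude failed penetration. I'll label coverage pial, probably fibrotic or unresolved, drop the pia, and compare coatings with and without the unresolved electrodes.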